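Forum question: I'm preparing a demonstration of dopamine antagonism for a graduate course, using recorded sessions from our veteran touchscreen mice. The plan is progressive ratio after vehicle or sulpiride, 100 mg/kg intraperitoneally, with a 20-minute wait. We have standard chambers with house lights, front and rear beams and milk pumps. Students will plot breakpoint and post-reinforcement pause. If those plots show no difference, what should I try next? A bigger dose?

Best answer: Look first at what your plots have in common. Each describes a routine that the animals know extremely well. Weak interference with dopamine can leave such routines standing while reducing the moving about that nobody taught them. The probable reason is that extensive training makes cued actions harder to disrupt.

Your veterans could therefore reach their normal ratio and resume work on time, yet move around the chamber considerably less. The class would conclude that nothing happened, with a drug effect sitting in the same files. Adding reward collection latency is unlikely to help, since that action is trained too.

So before injecting again, have the students divide each beam's count by the length of its session and plot front and rear against the matching vehicle values. Ask them to predict activity and performance separately. Under your conditions, activity can be down by roughly 30% with the task measures flat, though I wouldn't promise that exact size.

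If the rates fall, you already have an active drug to demonstrate. Should you want breakpoint to move as well, pilot a longer wait before a bigger dose. Sulpiride gets into the brain poorly, and at 40 minutes even 50 mg/kg can lower breakpoint modestly.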